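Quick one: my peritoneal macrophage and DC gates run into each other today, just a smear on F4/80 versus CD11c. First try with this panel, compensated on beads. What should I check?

My best bet is macrophage autofluorescence, possibly with a compensation error on top. Overlay unstained cells and a CD11c fluorescence-minus-one (FMO) control on the full stain, then check these in order:

1. If unstained cells already form a diagonal, it is autofluorescence. Move both markers away from FITC and BV510, for example to F4/80 APC and CD11c PE-Cy7, and set gates with FMOs.
2. If the smear appears only once F4/80 is added, suspect compensation or spreading. Macrophages can outshine beads, so titrate F4/80, keep it on scale, and recompensate with single-stained cells against unstained macrophages.
3. If gating on live singlets cleans it up, you have dead cells or aggregates. Keep samples cold with 2 mM EDTA, and block with anti-CD16/32 for ten minutes before staining.
4. If the controls are clean, the overlap is probably real. Small peritoneal macrophages are F4/80-low and some express CD11c, so these two markers cannot fully separate them from DCs.

For the next run, I would add CD115 and MHCII regardless. Exclude B cells and eosinophils with CD19 and Siglec-F, gate out the F4/80-high macrophages, then split the remaining MHCII+ cells into CD115+ CD11c-negative macrophages and CD115-negative CD11c+ DCs. Cells with both markers are a mixture. If you need to assign them in untreated mice, stain for intracellular RELMα, counting positives as macrophages and negatives as probable DCs. Stain promptly on ice, because CD115 disappears with warming. If it stays weak, use CD226 for small macrophages and CD26 for DCs.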